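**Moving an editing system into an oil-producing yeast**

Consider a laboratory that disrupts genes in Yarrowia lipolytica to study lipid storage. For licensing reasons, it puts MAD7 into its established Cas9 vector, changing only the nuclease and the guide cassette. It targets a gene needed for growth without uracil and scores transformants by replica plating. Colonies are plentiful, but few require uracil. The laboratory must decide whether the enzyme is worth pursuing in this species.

Such plates measure the performance of an entire construct, including the nuclear localization signal inherited from the old vector. A signal adequate for one nuclease may be poor for another. In Komagataella phaffii, exchanging the usual SV40 signal for that of the native Set7 protein can lift human-codon MAD7 from a few percent disruption to over half. Recoding for the host, by contrast, can abolish editing and reduce colony yield.

Support for that ranking is limited, and it may not transfer to Yarrowia. The remedy is therefore a local comparison. Fuse each of several MAD7 coding sequences, including human-codon versions, to a single C-terminal signal, either SV40 or a native candidate. Build every pairing, because the better signal can depend on the coding sequence. With promoter and guide fixed, score 40–70 random transformants per construct and record total yield as a possible sign of toxicity. If every construct fails, try another guide.

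Judge the enzyme only after testing the best pairing at further loci and confirming frameshifts by sequencing. Success at one marker does not establish general usefulness.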